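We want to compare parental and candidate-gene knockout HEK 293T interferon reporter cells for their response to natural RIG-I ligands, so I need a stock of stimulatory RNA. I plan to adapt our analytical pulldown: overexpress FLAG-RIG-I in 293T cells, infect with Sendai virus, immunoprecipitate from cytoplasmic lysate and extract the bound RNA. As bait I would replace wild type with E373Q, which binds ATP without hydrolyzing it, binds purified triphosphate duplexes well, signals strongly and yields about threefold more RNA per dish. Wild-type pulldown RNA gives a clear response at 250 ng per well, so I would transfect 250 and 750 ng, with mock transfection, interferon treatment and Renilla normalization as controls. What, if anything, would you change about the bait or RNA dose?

What you need from each dish is stimulatory activity, so the first thing to work out is what the extra RNA is likely to be. RIG-I uses ATP hydrolysis to let go of unsuitable RNA while dwelling longer on triphosphate duplex ends. A mutant that binds ATP without hydrolyzing it should still bind purified ligands well, but in cytoplasm it is also expected to stay on abundant host RNA, including structured ribosomal RNA. Its strong signaling is no reassurance, because retained host RNA can activate the mutant without being a good ligand for the wild-type RIG-I in your reporter cells.

Could the threefold gain nevertheless be viral? Ten million cells contain roughly 100 to 200 µg of RNA, mostly ribosomal, so retaining just another 0.5% adds up to a microgram. Wild type already holds good Sendai ligands tightly, leaving less room to improve their recovery. Host RNA could also occupy the mutant bait, and constitutive signaling before infection could restrict Sendai replication. I would therefore expect more mass with similar or less viral ligand, although that composition has not been measured.

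If viral recovery stayed the same, 250 ng of mutant RNA would act like about 80 ng of your present material, and 750 ng would merely match your working dose. You would gain no wells per dish and would transfect three times as much RNA. Mock transfection, interferon treatment and Renilla would not tell you that the ligand had been diluted.

With wild-type RNA, the dose is easier to judge. You already know that 250 ng gives a clear response. The 750 ng dose might approach a plateau, which could hide a partial knockout effect, but comparing the two doses will show whether the response is still rising.

I would keep wild-type FLAG-RIG-I as the bait, make the stock by pooling more infected dishes, and transfect that RNA at 250 and 750 ng with your planned controls.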